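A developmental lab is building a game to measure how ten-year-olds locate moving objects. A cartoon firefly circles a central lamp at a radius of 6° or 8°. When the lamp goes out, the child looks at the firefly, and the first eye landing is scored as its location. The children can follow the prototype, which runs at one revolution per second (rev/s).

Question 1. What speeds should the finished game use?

Cap the speed according to the lowest acceptable saccade gain, which is amplitude divided by orbit radius. Being able to follow the firefly is not enough. Even adults would be expected to land about a quarter short in the prototype, probably for reasons of saccade programming, so an inward landing should not be scored as perceived location.

For radius R and rate f, find the path speed v = 2πRf. Predicted gain is about 0.39 + 0.56 exp(−0.010v), so a chosen minimum g gives v_max = −100 ln[(g − 0.39)/0.56]. There is no natural cutoff. If the lab wants 0.90, it can use about 9°/s. Dividing by 2πR gives 0.24 rev/s at 6° and 0.18 at 8°. A common rate must respect the lower figure.

Question 2. How can the lab confirm that these caps suit children?

It should try motionless fireflies and speeds above and below each cap, because the constants rest on little evidence and may not transfer. The firefly should vanish as the saccade starts, to limit adaptation. Short saccades must stay in the data, since counting only successful catches would disguise poor gain.

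The lab should then refit the curve with random effects for children, check whether radius matters once path speed is included, and update the caps. For each child, it should examine gain, fit peak velocity = a√amplitude to motionless trials, and look for moving trials that fall below the fit.

Question 3. How should it handle direction and faster game levels?

Direction needs its own analysis, separate from amplitude. A rough benchmark, for 12° orbits up to 0.5 rev/s, is aiming where the target was 80 ms before the saccade began. Lag varies widely between people at higher rates. The angular standard deviation is approximately √[6.5² + (360f × 0.087)²] degrees.

Faster levels could use perceptual judgements with gaze held on the lamp, where these caps do not apply. A hopping firefly would still produce undershoot. A stationary flower to aim at would largely restore gain, but landings would then locate the flower.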